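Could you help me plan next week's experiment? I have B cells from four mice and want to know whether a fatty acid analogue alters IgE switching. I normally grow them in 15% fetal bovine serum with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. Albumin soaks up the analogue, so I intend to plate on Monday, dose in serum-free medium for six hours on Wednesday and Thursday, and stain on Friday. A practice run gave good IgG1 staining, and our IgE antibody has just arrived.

Make one change above all: include corticosterone in Wednesday's and Thursday's dosing medium. Serum carries glucocorticoids that help mouse B cells switch to IgE, and your two interruptions would reduce IgE even without the analogue. IgG1 is almost unaffected, so your practice run would have looked fine either way.

Use the first week to calibrate. Give each mouse a continuous-serum arm, an unsupplemented serum-free arm, and serum-free arms with, for example, 30, 100 and 300 ng/mL corticosterone. The middle dose, roughly 290 nM, is effective but has not been optimized. Equalize solvent and washing across arms. Keep 2-mercaptoethanol, 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40 present during dosing, then wash the cells back into serum medium with stimuli.

Dexamethasone is an alternative at the same starting dose, although it can slightly increase IgG1 and encourage plasmablast-like gene expression. Avoid B-27 here, since it supplies albumin along with its corticosterone.

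On Friday, strip receptor-bound IgE with a one-minute exposure to 0.1% trypsin. Stop with cold serum, fix, permeabilize, and stain for both isotypes.

For each mouse, compute recovery as (S − U) / (C − U), where S, U and C are the IgE-positive percentages in the supplemented, unsupplemented and continuous-serum arms. Select the concentration that brings recovery close to one. Values well above one mean that you are driving IgE beyond its usual level.

To confirm the cause in your hands, give spare wells pulses of nontoxic mifepristone in complete medium. Blocking the glucocorticoid receptor should reduce IgE and leave IgG1 steady. You can also check that dexamethasone selectively raises epsilon germline transcripts.

The following week, compare analogue with vehicle using your selected steroid concentration in both. Repeat that pair without steroid to explore whether the analogue interferes with the hormone's contribution. Keep your conclusions to cultured mouse cells, as they may not extend to human cells or baseline IgE in animals.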